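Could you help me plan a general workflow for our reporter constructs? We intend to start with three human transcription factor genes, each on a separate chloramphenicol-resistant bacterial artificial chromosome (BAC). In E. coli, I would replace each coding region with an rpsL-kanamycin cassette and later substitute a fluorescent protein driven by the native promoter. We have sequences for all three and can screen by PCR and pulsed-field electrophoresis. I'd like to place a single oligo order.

Include both cassette orientations for every gene. Simply following the gene fails at human transthyretin in BAC RP11-571I2, where the opposing design gives stable intermediates. How far that extends to other loci is an open question, and a similar failure would stall your build.

1. Use 50-base arms flanking each coding region and 24-base cassette-binding segments. Exchange those segments between forward and reverse primers to obtain the second orientation.

2. For each gene, electroporate the two fresh products separately into the same batch of recombination-induced cells. Select with kanamycin and chloramphenicol.

3. Test equal numbers of colonies at both junctions, matching the PCR primers to each orientation.

4. Retransform positives into DH10B. After regrowth, confirm the pulsed-field digest and streptomycin sensitivity.

5. If neither version passes, check a known working target, induction, primers and BAC integrity. If one fails, retry it with new primers before attributing that to direction.

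For each gene, take either passing intermediate, restore recombination, and use streptomycin and chloramphenicol to select a gene-aligned reporter. Retransform, digest and sequence it, then bank it.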